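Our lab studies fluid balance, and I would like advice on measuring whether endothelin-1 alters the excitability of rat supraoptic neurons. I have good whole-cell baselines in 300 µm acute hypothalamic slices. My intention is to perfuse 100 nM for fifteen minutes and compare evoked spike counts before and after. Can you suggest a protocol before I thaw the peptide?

The supraoptic nucleus is richly vascularized, and you are about to bathe it in a powerful vasoconstrictor. Vessels remain contractile after slicing. In mouse amygdala, even 1 nM narrows them, destabilizes recordings and eliminates spikes, so silence at 100 nM would be uninterpretable.

Find your vascular limit first. Add 25, 50 or 100 µL of 100 nM peptide per 50 mL of bath to obtain 50, 100 or 200 pM. Using a new slice each time, image a large vessel near the pipette before and during exposure. Adopt the highest dose with no narrowing, no tissue drift and series resistance within 15% of baseline for 30 minutes.

Then measure firing and threshold current with 500 ms steps from 0 to 500 pA against time-matched vehicle. Cells should remain able to spike. Test antagonists at that dose, including each alone.

Treat 200 pM as a starting estimate, because it comes from sparse evidence in another species and region. Your limit, receptor and direction of effect may all differ.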